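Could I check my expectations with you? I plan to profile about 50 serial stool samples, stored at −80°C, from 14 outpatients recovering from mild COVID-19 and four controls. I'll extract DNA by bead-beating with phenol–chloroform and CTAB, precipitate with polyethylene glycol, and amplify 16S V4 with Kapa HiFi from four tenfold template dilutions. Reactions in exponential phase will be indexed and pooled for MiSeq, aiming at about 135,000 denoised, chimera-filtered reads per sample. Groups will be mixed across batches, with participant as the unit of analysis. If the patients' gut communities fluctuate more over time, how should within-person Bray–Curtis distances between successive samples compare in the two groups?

Bray–Curtis distance rises as relative abundances diverge, so larger changes between visits should give larger distances unless technical variation obscures them.

Reagent or handling DNA is one possible source of such variation. To shift this abundance-weighted measure appreciably, it would need to supply several percent of the reads and vary between samples. Bead-beaten stool yields so much bacterial DNA that background should contribute far less. The most dilute reactions are more exposed, but choosing among four dilutions allows very late-amplifying ones to be avoided, and mixed batches prevent contamination from tracking group. An extraction blank would confirm this. At about 135,000 reads, sampling noise should also be small once depth is normalised.

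Sampling interval could matter more, since stools collected weeks apart tend to differ more than those collected days apart. This would bias the comparison only if the groups had substantially different schedules, which nothing here indicates.

The patients should therefore show higher within-person Bray–Curtis distances between successive samples than the controls. The appropriate comparison is each participant's mean distance over similar intervals. With only four controls and roughly three samples per person, the groups may overlap and a modest difference may miss significance, but the expected direction stands.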